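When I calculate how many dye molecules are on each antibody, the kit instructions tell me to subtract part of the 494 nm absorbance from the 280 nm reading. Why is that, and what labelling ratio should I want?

The dye absorbs at 280 nm as well as at its 494 nm peak, so your A280 is antibody plus dye. Its contribution is a fixed fraction of A494, about 0.11 for Alexa Fluor 488 and 0.30 for FITC. Without subtracting it, you overestimate the antibody and underestimate the labelling.

For an IgG, I'd aim for about 4 to 6 dyes per antibody. Roughly 4 to 9 is usual for Alexa Fluor 488, and 3 to 6 for FITC. Too few gives a dim conjugate, while too many causes self-quenching, background sticking and sometimes weaker binding.

For a 1 cm path, the molar IgG concentration is (A280 minus the correction factor times A494) divided by 203,000. The molar dye concentration is A494 divided by its extinction coefficient, about 71,000 for Alexa Fluor 488 or 68,000 for FITC, though use your kit's values. Divide dye by antibody for the ratio. For example, with Alexa Fluor 488, an A280 of 0.50 and A494 of 0.75 give 2.06 µM antibody and 10.6 µM dye, or about 5.1 dyes each.

Remove free dye before measuring, since it inflates the ratio, and repeat the desalting if the number looks surprisingly high. Blank with the elution buffer and keep readings between about 0.1 and 1. FITC absorbs less in acid, so read it at the kit's specified pH.

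If the ratio is low, check for Tris, glycine or BSA in the starting antibody, as they compete for dye. Desalting removes the first two, but BSA needs an antibody cleanup. Then label at around 2 mg/mL in bicarbonate at pH 8.3, or about pH 9 for FITC. If it's high, use less dye or a shorter reaction next time. A batch slightly outside the range is still worth keeping if it stains your positive control cleanly.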